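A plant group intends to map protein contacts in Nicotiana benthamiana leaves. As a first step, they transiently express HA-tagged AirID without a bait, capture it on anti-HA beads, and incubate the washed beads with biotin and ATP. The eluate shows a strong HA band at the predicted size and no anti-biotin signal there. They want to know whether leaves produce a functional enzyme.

The usual check reads activity from biotin on the ligase itself, which fails here because active, unfused AirID shows no detectable self-labelling.

Consider how a band arises. The enzyme first converts biotin and ATP into biotinyl-5′-AMP. That intermediate must then react with an accessible lysine. A blank can therefore mean either no catalysis or no suitable acceptor. BioID and TurboID serve as their own acceptors. AirID may lack suitable lysines, although that explanation is unproven.

It follows that a blank only becomes informative once an acceptor is guaranteed. Add an AviTagged protein of a clearly different size to the beads, together with biotin and ATP. Treat beads from leaves lacking AirID identically, then blot the reaction mixtures for biotin. Substrate signal above that control establishes catalysis. If there is none, suspect the enzyme or reagents.

Proximity labelling additionally requires transfer to a neighbour, so test it with a bait fusion and a known partner. That fusion may itself acquire biotin.

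Evidence on self-labelling covers few expression systems. A labelled substrate beside an unlabelled enzyme would confirm the pattern for leaf-made AirID.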